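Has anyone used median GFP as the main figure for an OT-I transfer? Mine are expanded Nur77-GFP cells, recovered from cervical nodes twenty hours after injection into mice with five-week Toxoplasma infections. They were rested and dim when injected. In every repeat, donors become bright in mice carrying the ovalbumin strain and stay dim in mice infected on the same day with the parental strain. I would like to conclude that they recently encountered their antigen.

Accepted answer: Yes, that reading is sound. The concern with this reporter arises about a week after transfer, when expanded cells in chronic infection can look alike with and without antigen. Division-dye dilution against the parental strain then has to settle the question.

Your harvest is at twenty hours, and GFP already separates the two infections reproducibly, which is exactly the validation it needs. Plot median donor GFP per mouse, compare the strains with experiment as a block, and report recent antigen-dependent TCR signalling.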